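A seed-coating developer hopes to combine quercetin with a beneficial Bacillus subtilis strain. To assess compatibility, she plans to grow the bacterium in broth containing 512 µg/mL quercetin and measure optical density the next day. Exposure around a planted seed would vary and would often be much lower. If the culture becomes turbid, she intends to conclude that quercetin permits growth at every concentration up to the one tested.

**1. Why would turbidity fall short of supporting her conclusion?**

She is assuming that inhibition only increases with dose. In Staphylococcus aureus broth tests, quercetin, kaempferol and galangin inhibit less at two to four times their minimum inhibitory concentration. Quercetin is also colored and poorly soluble, and its particles add to optical density.

**2. Should she expect the same pattern in Bacillus?**

She should assume neither a narrow inhibitory window nor a steady rise in inhibition. The pattern is known in S. aureus, where results differ between labs, so she needs to check her own organism. That takes only one plate.

**3. How should she test and decide?**

She should run triplicate twofold dilutions spanning 8–512 µg/mL at constant solvent, with growth controls, solvent controls and cell-free quercetin blanks at each level. After 20–24 hours, she reads every well and subtracts its blank. If inhibition falls as the dose rises, she confirms that with colony counts. She should flag any inhibitory concentration as a compatibility problem, and report growth throughout 8–512 µg/mL only if all seven levels permit it.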